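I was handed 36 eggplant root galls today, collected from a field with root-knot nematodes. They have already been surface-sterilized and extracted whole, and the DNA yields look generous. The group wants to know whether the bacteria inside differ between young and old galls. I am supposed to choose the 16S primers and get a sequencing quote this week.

Much of that DNA will be eggplant, so ordinary primers would mainly give me organelle reads. The quote has to wait for a pilot.

I'll use chloroplast-discriminating 799F/1193R, cut the bacterial band away from the longer mitochondrial one, and sequence it. Labs get anything from almost no host to over 90%, and a gel won't tell me which I have.

If host reads dominate, I'll design blockers against whichever organelle rRNA genes turn up, matching our cultivar exactly and bacteria poorly. They need 3′ C3 spacers to prevent extension and should melt above the primers. They go into the first PCR, initially at five to ten times primer concentration, tuned alongside annealing temperature. Size selection stays.

Blocking both organelles might gain twentyfold and still leave mostly host. Bias isn't well characterized, so I'll sequence three extracts both ways, with a blank, and check for shifts and lost taxa at equal depth.

Then I can budget. If rarefaction flattens at 10,000 bacterial reads and my worst bacterial fraction is 0.2, I need at least 50,000 filtered reads each.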